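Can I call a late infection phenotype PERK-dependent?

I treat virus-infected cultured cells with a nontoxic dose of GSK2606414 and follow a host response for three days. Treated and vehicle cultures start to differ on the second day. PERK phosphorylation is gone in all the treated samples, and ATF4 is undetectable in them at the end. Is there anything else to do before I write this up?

You still need to see what happened to IRE1α. People expect it to stay level or rise, but in Zika-infected A549 cells this inhibitor partly lowers its phosphorylation at 48 and 72 hours, with no such drop at 24. That pattern is only thinly documented, so measure it in your system.

At every phenotype time point, blot PERK, phospho-IRE1α, total IRE1α and a loading control. Use mock, infected and tunicamycin-treated cells, each with and without inhibitor. Define R as phospho-IRE1α over total, and compute percent inhibition as 100 × (1 − R with inhibitor / R with vehicle). Run a paired test on log ratios from at least three independent experiments, checking totals separately.

Your missing ATF4 is informative only if infected vehicle cultures still have it. Like spliced XBP1, it can disappear while the sensors remain phosphorylated.

Where IRE1α is unchanged, your attribution is strongest. Where it changes, titrate and read both sensors. If no dose separates them, say so and test the phenotype by depleting PERK.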